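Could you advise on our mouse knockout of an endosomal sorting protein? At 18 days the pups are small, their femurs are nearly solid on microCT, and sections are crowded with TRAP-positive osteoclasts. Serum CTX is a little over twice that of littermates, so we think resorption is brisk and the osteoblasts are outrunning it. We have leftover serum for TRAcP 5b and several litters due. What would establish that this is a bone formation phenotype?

First measure how much the osteoclasts resorb in culture, and let that decide. Mice whose osteoclasts barely work can have two to three times normal CTX, probably because their enlarged bone surface carries so many cells. Dividing by TRAcP 5b is an unproven correction, and a sorting defect could reduce TRAP secretion too.

1. Take spleens from about six knockouts and six littermates, since bone has filled the mutant marrow. Harvest early, as severe mutants may die by three to four weeks.
2. Seed one million splenocytes per well in mineral-coated 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Culture for seven days, feeding every other day.
3. Run longer cultures on bone slices and measure CTX in the medium, because coatings cannot test collagen digestion.
4. Count multinucleated TRAP-positive cells in parallel wells. Strip the assay wells with 10% bleach and measure resorbed area.
5. Divide resorption by osteoclast count for each mouse. Compare the knockout/wild-type ratio and its confidence interval with a margin set beforehand from wild-type variability.

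If osteoclasts form and the interval falls below the margin, resorption is defective regardless of the serum. If it spans the margin, add mice. If it lies above the margin on bone, the cells are intrinsically functional, although conditions in the animal could still hinder them. Your formation claim would then need positive evidence, such as a higher formation rate by calcein labeling. If few osteoclasts form, investigate differentiation.

Rudimentary ruffled borders, weak acridine orange signal, or rescue by restoring the gene would corroborate a defect. Should you see thick osteoid or cupped metaphyses, measure serum calcium, parathyroid hormone, and gastric pH. Impaired stomach acid secretion can add rickets, which an osteoclast-specific knockout would separate out.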